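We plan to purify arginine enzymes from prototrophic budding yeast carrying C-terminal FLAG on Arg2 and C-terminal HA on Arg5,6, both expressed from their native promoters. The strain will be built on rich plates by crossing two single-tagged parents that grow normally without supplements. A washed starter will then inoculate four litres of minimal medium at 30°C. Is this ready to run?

Overexpression is the usual worry with tagged enzymes, but these keep their own promoters. The untested feature is two modifications in one assembly. Added material can disturb working contacts, and disturbances tolerated singly may not be tolerated together. Size is no assurance, since even a small tag can silence a light-driven ion pump in frog egg cells.

Here the healthy parents overstate what their offspring can do, and the flasks may stay almost clear. C-terminal tags on Arg2 and Arg5,6 can together cause an arginine requirement, probably by weakening a larger assembly, although cleavage of Arg5,6 should leave Arg2's partner kinase untagged. Known contacts cannot clear a pair, and tolerance varies with genotype.

Before scaling up, spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on rich medium and on minimal medium with and without 1 mM arginine. Check that liquid growth continues after redilution. If only the double needs arginine, use the parents separately, or move a tag and retest.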